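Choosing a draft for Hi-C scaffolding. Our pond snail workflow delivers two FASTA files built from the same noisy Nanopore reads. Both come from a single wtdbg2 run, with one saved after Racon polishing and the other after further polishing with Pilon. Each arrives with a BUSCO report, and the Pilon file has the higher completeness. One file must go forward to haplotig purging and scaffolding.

1. Check where the files came from. Separate runs with ordinary and homopolymer-compressed k-mers can recover different genes and joins, which justifies comparing BUSCO identifiers and considering a merge. These files share one set of contigs, so neither offers new joins.
2. Confirm that BUSCO used the same version, lineage and settings, so that the scores are comparable. The difference then reflects base corrections that make genes easier to recognise.
3. Take the higher-scoring Pilon file forward as usual. Merging it with its own precursor could restore errors already corrected.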